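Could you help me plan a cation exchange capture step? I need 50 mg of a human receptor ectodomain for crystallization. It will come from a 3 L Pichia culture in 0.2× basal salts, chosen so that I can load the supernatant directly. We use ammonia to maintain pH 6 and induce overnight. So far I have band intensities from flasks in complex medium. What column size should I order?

Change the medium before sizing the column, or you may have nothing to load.

1. Include 5 g/L ammonium chloride in the batch medium, before titrating with ammonia. Your diluted acid captures only about 70 mM ammonium, and pH control does not guarantee replenishment. Unsupplemented cultures can lose their entire product to sudden proteolysis, faster than daily checks would reveal. Your nitrogen-rich flasks cannot rule this out.
2. Run a pilot, as support for this dose is limited. From the glycerol feed onward, sample every few hours for ammonium and reducing gels. Add more supplement early if ammonium is running down, and pick the harvest with the most intact ectodomain.
3. Budget for dilution or diafiltration. Starting conductivity will rise by around 12 mS/cm, so direct loading may fail. Lower the supplement only after a comparison run shows that the protein stays whole.
4. Measure binding capacity with the conditioned pilot harvest. Divide your intended load of intact protein by that capacity to get the resin volume, allowing for purification losses. Check for residual clipping before crystallization.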